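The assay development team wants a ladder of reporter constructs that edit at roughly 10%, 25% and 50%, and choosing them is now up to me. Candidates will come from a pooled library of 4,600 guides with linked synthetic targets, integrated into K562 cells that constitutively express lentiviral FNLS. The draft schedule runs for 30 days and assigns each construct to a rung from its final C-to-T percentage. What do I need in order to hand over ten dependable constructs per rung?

The editor is on for all 30 days while the cells keep dividing. In this system, average editing falls and replicates agree less from about three weeks after infection, even with coverage maintained. That matters for a ladder, because I am choosing by absolute percentage. A depressed, noisy reading could put a strong construct on the middle rung.

It is tempting to regard the final sample as the finished reaction, since edits are permanent. But I am measuring a fraction of a population, and that depends on which cells multiply. Editor toxicity is one possible reason for the fall, and unrelated expansion of subclones with weak or silenced editor is another. Choosing the window from a time course works either way, whereas carrying more cells only limits drift.

So I need to change the schedule before anyone infects cells.

First, I will set up two separate infections and passage both above starting coverage. I will freeze pellets every three or four days, making sure to get days 10, 14 and 17.

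Next, I will sequence the series and compare mean editing, replicate correlation at target positions 4–8, and correlation between days. I expect days 10–17 to agree closely. Late harvests where editing or agreement falls get excluded. This is the step that matters most, because pooling everything would bring my least reproducible data back in.

Then I will remove guides with fewer than 100 reads in any retained sample. Within each replicate, I will sum each guide's edited reads and total reads over the stable days. Serial pellets from one flask are not independent replicates, so I must recheck agreement between the two pooled infections, expecting a correlation of roughly 0.9. After that I can sum the replicates and divide edited reads by total reads.

The team will get the ten constructs nearest each rung in the pooled day 10–17 data, with that window stated on the handover sheet.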